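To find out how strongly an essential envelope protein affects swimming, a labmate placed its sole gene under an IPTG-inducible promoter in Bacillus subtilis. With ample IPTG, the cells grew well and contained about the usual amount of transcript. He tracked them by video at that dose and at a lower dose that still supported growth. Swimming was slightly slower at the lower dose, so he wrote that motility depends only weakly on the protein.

That conclusion requires the fully induced cells to swim like wild type, which he has not measured. Withdrawing an inducer has the same weakness as adding a repressor: both cultures lack the gene's native regulation. Cells with healthy growth and normal average transcript can still be partly defective, and his comparison detects only the further loss.

He should integrate a copy with its native promoter and terminator at a neutral site in the inducible strain. He should then track the parent, the inducible strain and this complemented strain at both doses, using independent cultures.

Three speed ratios are needed. High-IPTG cells over wild type gives the baseline effect, low over high gives the depletion effect, and their product gives the total. Any IPTG effect on the parent should be divided out.

The baseline matters most. If fully induced cells are already slow and complementation restores their speed, he has understated the protein's role. If it fails, he should examine the constructs, neighboring genes and possible secondary mutations. If the baseline interval excludes any meaningful defect, his original comparison is adequate.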